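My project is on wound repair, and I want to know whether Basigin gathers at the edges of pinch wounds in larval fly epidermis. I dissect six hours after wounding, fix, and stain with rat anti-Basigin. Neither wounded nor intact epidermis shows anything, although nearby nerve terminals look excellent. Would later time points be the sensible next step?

Change the staining order first. Prior fixation can make epidermal Basigin undetectable while nerve terminals stay bright, so they are a misleading control. Bathe live fillets in primary (1:100, detergent-free saline) for 15 minutes at room temperature. Rinse three times in PBS, 3 minutes each, then fix in 4% paraformaldehyde for 18 minutes. Use Tween-20 afterward, avoiding Triton X-100 with this antibody. Make sure intact epidermis shows labeled cell borders before interpreting wounds. This approach is not established for wounds, so check any enrichment against a Basigin GFP trap.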